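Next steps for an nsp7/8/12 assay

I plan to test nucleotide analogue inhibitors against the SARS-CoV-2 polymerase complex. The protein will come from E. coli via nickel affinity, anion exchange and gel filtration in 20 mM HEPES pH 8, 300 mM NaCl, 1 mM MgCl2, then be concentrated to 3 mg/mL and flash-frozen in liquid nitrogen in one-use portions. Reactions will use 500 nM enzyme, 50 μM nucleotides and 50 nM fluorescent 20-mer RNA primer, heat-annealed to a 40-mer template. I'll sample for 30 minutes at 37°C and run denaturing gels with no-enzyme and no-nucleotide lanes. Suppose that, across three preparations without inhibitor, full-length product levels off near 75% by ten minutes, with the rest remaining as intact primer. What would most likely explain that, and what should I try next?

Let's start with what the gel shows. Three quarters of the primer reaches full length, and the rest never starts. With no ladder of intermediates or degradation products, and nucleotides in a thousandfold excess over primer, we are looking for something that prevents initiation.

Could freezing without cryoprotectant have damaged the complex? It could cost some activity, and our control lanes wouldn't reveal that. But we have 500 nM enzyme making about 38 nM product. For active enzyme to set that ceiling, over 90% would have to be inactive and the survivors would have to fail to turn over, to a similar degree in three preparations. That is unlikely after one flash-freeze. A moderate loss would mainly slow our approach to the same endpoint.

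Working further back, we reach the RNA. A denaturing gel separates the strands, so primer that never annealed looks exactly like properly paired primer in both control lanes. We would need only about 12 nM to be unpaired, paired with a defective template or blocked at its 3′ end. A modest error in strand concentrations or a competing RNA fold could easily do that, and a shared RNA stock would give the same plateau with every enzyme preparation.

So we most likely have active polymerase and about 25% of the primer outside an extendable duplex. Next we should anneal with roughly 1.5- to 2-fold excess template, cool slowly, and check for free primer on a native gel. We can also add more enzyme at the plateau, which should change little if the RNA is limiting. If the primer is fully paired but still won't extend, we should repurify or replace it. We can keep the freezing procedure and test inhibitors at early times, while product is still rising, since the plateau could hide partial inhibition.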